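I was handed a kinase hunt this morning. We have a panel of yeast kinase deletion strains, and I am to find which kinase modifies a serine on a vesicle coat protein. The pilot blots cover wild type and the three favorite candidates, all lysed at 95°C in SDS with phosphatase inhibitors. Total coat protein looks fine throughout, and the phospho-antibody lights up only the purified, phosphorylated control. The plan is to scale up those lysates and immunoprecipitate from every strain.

If I rush, I could report that the site is barely used, or blame a deletion for a blank that my lysis produced. I cannot score loss of a band until wild type has one.

What do the controls really tell me? The purified protein shows that the antibody works, but it skipped extraction. The total band and the inhibitors are no guarantee either, since a phospho-signal can vanish during hot SDS lysis with both present. My immunoprecipitates could be just as blank.

So I will start with one wild-type culture and snap-freeze two pellets. One gets the pilot treatment. I will break the other with glass beads in cold Triton buffer containing fluoride, EDTA and protease inhibitors, add loading buffer, and keep it off the heat block. About 50 µg of each goes on one gel for phospho and total staining.

If only the beads give a band, and a viable serine-to-alanine mutant lacks it, I will screen the whole panel that way. The precedent is a single site with no established mechanism, so I may find no difference. If both are blank, I will check recovery with a spike before lysis, then think about enrichment.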